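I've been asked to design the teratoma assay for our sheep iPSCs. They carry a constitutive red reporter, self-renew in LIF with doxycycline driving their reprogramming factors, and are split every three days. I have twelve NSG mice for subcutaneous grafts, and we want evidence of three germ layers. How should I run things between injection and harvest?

Rejection is the obvious fear with sheep cells, but NSG mice lack functional T, B and NK cells.

What bothers me more is that differentiation seems to call for turning off the very thing that keeps these cells multiplying. A tissue raised on outside support may still need it, however established it looks. Comparable pig grafts can lose half their diameter in a week without doxycycline, probably for that reason. If mine do likewise, a long withdrawal could leave nothing to section, and I'd wrongly fail the line. In sheep that's only a suspicion, which daily calipers should settle.

So I'll build tissue first. Six mice get 2 mg/mL doxycycline in their water from injection, and six stay on plain water for equally long. I'll withdraw as each tumor nears 10 mm, within humane limits, provisionally allowing seven weeks. Then I'll measure daily and harvest on day seven, or sooner if the diameter halves or reaches 5 mm, and stain for βIII-tubulin, smooth muscle actin and SOX17 in red cells.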